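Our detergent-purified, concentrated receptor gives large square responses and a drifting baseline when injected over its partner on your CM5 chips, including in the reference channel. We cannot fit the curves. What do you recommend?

The likeliest cause is a refractive index mismatch between sample and running buffer. Concentrators can retain detergent micelles along with the receptor, and excess detergent, glycerol or salt gives square responses in both channels. The drift probably comes from detergent or receptor sticking to the surface.

To tell these apart, inject running buffer, the concentrator filtrate, buffer with five to ten times your usual detergent, and finally receptor. A square response from the filtrate points to salt or glycerol, while a similar response from extra detergent implicates micelles. Reference signal that lingers only after receptor indicates nonspecific binding or aggregation.

1. Match the buffers. Run the receptor through SEC in the actual running buffer, and use the peak without reconcentrating. Make dilutions and blanks from the same bottle. Dialysis and desalting columns remove excess low-CMC detergent poorly. If you must reconcentrate, choose the device carefully, because micelle size and cutoff don't predict buildup. Dilute DDM can pass through 50 kDa polyethersulfone (PES) yet accumulate over 50 kDa regenerated cellulose or 30 kDa PES. This varies with the detergent and its concentration, so spin buffer alone in your device and inject the retentate to check.

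2. Stabilize the baseline. Keep the receptor's detergent in the running buffer at two to three times its CMC, about 0.02% for DDM, in place of P20. Prime, equilibrate for at least an hour, and run five to ten startup cycles.

3. Reduce sticking. Spin the receptor hard just before use, and try 300 mM NaCl or 0.1 to 1 mg/mL BSA in both sample and running buffer. Activate and block the reference surface, or couple an unrelated protein to it.

4. Repeat with a low partner density, aiming for an Rmax of 50 to 100 RU. Inject five concentrations spanning roughly 0.1 to 10 times the expected KD at 30 to 50 µL/min, and subtract both the reference channel and blank injections.

If the corrected responses are still square but saturate with concentration, you may have real, fast binding, so use a steady-state fit.

If artifacts persist, reverse the assay by capturing the receptor through a tag or biotin and injecting the partner, provided it is soluble. This avoids concentrated receptor altogether. Nanodiscs are the next option, with empty discs as the reference.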